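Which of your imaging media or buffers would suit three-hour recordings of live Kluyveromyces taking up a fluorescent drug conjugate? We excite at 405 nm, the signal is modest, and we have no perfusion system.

I'd use low-fluorescence synthetic complete medium, made with yeast nitrogen base lacking riboflavin and folic acid, plus 2% glucose. Leaving those vitamins out cuts background at 405 nm, while the cells stay fed for three hours. Keep the other vitamins, especially niacin, which K. lactis needs. If uptake or fluorescence is pH sensitive, add 50 mM MES at about pH 6.

Ordinary synthetic complete will do if your signal clears its background. PBS with glucose is darker and can suit short recordings, but nitrogen starvation can alter transport over hours. Avoid imaging in YPD, which fluoresces strongly. If your drug is an azole, visible uptake may need growth, as it seems to for coumarin azoles in Candida albicans, so check your medium against cells loaded in YPD and then washed.

Without perfusion, oxygen and evaporation are the main limits. Attach a sparse layer of log-phase cells to a concanavalin A coated glass-bottom dish, add about 2 ml of medium, and keep it humidified at 28 to 30 °C with the lid unsealed. Grow the cells in the same medium beforehand, and add the conjugate as a prewarmed concentrate after a few baseline frames.

Start with low power, 2 × 2 binning and one frame every five minutes. Record cells without conjugate for autofluorescence, and check that illuminated cells bud as well as those in an unexposed field. If free conjugate swamps the signal, use confocal imaging or wash separate samples at each time point.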